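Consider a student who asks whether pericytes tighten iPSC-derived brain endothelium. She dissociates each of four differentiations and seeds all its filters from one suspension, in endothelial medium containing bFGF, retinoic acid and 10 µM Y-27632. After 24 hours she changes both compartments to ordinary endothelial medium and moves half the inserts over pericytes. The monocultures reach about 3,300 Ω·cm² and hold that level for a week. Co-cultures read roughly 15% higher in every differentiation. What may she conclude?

She may conclude that these pericytes modestly tighten the barrier. Such a gain can mislead when endothelial cells, even fresh ones, are replated without ROCK inhibitor. Plating stress can then halve monoculture resistance, and pericytes merely restore the loss. Her filters all received the inhibitor, Y-27632, for the first day, and her controls stayed high, so the ordinary comparison holds. She should subtract the blank resistance, multiply by filter area and average replicate filters. She then reports the mean co-culture gain with its confidence interval, pairing the groups within each differentiation.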